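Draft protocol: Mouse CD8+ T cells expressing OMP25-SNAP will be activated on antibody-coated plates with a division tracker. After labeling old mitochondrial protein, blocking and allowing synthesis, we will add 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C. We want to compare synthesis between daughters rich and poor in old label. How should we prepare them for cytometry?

Comments: One reading of an amount is standing in for a production rate, yet amounts also depend on removal. In uridine uptake assays, blocking a cell's other transporters can raise the control signal, possibly by trapping uridine inside.

Here removal is by autophagy, which happens to be fastest in daughters poor in old label. Nearly all cells label initially, but daughters poor in old label dim within 30 minutes to two hours at 37°C. The customary warm washout would make them look like weak synthesizers.

1. Wash two or three times in cold buffer.
2. Hold on ice and acquire immediately to estimate synthesis, checking that signal clearly exceeds tag-negative and freshly blocked controls.
3. Chase separate aliquots at 37°C with 20 nM bafilomycin A or vehicle for 30, 60 and 120 minutes. Dimming that the drug reduces indicates clearance.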